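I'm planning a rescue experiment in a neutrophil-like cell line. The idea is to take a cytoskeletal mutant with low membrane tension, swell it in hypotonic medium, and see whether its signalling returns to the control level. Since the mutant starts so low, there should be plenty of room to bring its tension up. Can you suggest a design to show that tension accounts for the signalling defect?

What catches my eye is that water is both your way of raising tension and your only reason to believe it rose. A low baseline is no guarantee. Differentiated WAVE-null HL-60 cells start low and swell to around double in half-strength medium, with no detectable enduring increase in tether force. Their Rac signalling nevertheless comes to match that of controls in the same medium.

Experience varies between groups, so find out what your mutant does. Take volume and tether readings, add an equal volume of supplemented deionized water, and revisit the same cells at 3–15 minutes and throughout your signalling assay. Run an isotonic mock addition and a known force-changing treatment alongside. This can be done in practice, though I can't say it outperforms other designs.

Should the cells swell and force clearly outstrip the mock, proceed with those settings and control for other osmotic effects. Should a working assay exclude a meaningful increase, go more dilute and retest intact cells. Refine the assay if neither holds. Make the rescue your second experiment and the force measurement your first.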